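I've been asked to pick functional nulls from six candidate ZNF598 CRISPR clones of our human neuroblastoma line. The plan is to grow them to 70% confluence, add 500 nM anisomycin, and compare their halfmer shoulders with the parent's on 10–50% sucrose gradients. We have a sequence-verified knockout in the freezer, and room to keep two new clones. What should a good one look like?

I would be sorting clones by whether anything turns up at one spot in a tube. A spot accepts whatever travels at the right speed, however it was made. I remember that selections for self-cleaving DNA can be overrun by intact strands that fold compactly and migrate with the cut product, so a band appears without any catalysis.

My cut product is an mRNA left holding an extra 40S after splitting. Could a halfmer arise otherwise? The analogy only raises the question, but the answer is known: anisomycin produces them in ZNF598 knockouts too. Waiting initiation complexes may be responsible, though nobody has proved it. If I demanded vanishing shoulders, I'd throw away true nulls.

So I expect a good clone to keep halfmers, while showing higher polysomes, lower 60S and lower 80S than the treated parent. I wouldn't have guessed 80S from splitting alone, but it belongs in the score. I'll thaw the verified knockout, run every line with and without drug, and measure the change in each of those three as a fraction of total ribosomal absorbance. I'll keep the clones whose changes match the knockout's.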